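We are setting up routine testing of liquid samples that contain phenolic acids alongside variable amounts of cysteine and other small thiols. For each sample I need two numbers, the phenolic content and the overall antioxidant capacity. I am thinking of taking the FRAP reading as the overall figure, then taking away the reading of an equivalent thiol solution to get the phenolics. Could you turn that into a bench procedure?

Your calculation assumes that the two signals add, and in FRAP they do not. In mixtures of pure compounds, a thiol with hardly any response of its own roughly doubles a phenol's reading when present at twice the concentration. An extreme combination gives nearly five times the reading. Either the thiol adds to quinones and sustains redox cycling, one might suppose, or the phenol ferries electrons from thiol to iron. Your subtraction would assign all the extra color to phenolics.

First, see how your own samples behave, since those factors are only a guide outside clean solutions. Prepare one tube with sample, one with cysteine at your expected thiol level (about 6 µM final if you have no estimate), and one with both at the same final concentrations. Read FRAP at six minutes. If the third exceeds the first two combined by more than about 10%, split each sample and continue as follows.

Second, use one portion for phenolics. Measure its free thiol, add 2.5 moles of mercury(II) acetate per mole, and only then add FRAP reagent. Binding the thiol removes the excess, leaving defined mixtures within about 10% of the phenol's own value. Keep to that ratio, because half an equivalent is insufficient and anything above 2.5 turns the tube cloudy. Mercury is highly toxic, so set up hazardous-waste disposal beforehand.

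Third, use the mercury-free portion for the total by CUPRAC. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine and 1 M ammonium acetate, add 2 mL of sample, and read at 450 nm after 30 minutes. Prepared mixtures of phenols and small thiols are additive within 5%. If protein is present, replace the ammonium acetate with pH 7 urea buffer to prevent precipitation, and expect deviations usually under 10% but sometimes near 20%.

Finally, repeat the three-tube test with each procedure, including the spike when calculating mercury. Once both pass, adopt masked FRAP for your phenolic figure and CUPRAC for your overall figure.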